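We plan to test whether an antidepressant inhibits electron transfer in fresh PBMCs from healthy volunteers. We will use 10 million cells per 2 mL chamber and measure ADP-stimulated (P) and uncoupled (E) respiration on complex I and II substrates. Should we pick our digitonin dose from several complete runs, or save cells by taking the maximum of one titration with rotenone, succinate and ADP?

**Best answer:** The cheaper option judges a reagent by a different measurement from the one you care about. An optimum only vouches for the readout used to find it, and that titration never looks at E.

In PBMCs the two really do disagree, though nobody has established why. Your vehicle controls could start with electron transfer already inhibited, distorting or concealing whatever the drug does.

Spend the cells on complete runs, because the titration is biphasic and its maximum lies at a dose that drags E below P. Give separate chambers of untreated cells 2, 3, 4, 5 or 6 µg/million, allowing about 15 minutes before ADP. Too little digitonin underestimates P, while too much lowers E first and then both. Keep the dose where E/P is nearest 1 with both rates high, and use it for drug and vehicle alike.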